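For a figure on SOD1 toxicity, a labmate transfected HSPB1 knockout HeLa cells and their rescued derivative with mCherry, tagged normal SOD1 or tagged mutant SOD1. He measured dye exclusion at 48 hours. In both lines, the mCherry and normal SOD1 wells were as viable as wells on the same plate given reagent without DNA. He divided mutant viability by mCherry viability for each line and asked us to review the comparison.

His calculation is appropriate. Dividing by a tag control misleads when the tag itself kills cells with weakened protein quality control, because the smaller denominator conceals their vulnerability and its rescue. Here, both control constructs matched the no-DNA wells in the very derivatives being compared, so there is no such loss to conceal. The mCherry wells are also the better match for the transfected population. He should keep V(mutant) / V(mCherry), compare it between knockout and rescue across replicates, and show normal SOD1 alongside to establish whether any toxicity depends on the mutation.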